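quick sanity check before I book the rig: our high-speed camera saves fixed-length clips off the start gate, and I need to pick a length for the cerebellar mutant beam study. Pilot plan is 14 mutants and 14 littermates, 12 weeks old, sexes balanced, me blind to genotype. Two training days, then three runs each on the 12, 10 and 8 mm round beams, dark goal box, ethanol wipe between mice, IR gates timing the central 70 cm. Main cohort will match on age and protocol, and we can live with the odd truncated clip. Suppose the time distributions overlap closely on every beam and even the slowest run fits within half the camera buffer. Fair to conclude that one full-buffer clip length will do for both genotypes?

Crossing time can be a poor measure of coordination in cerebellar mutants, because a mouse may slip repeatedly or clasp the beam and shuffle while still arriving on schedule, although evidence that shuffling can keep pace with walking is mixed across labs. That would matter if you were taking overlapping times as evidence of normal motor function. For choosing a clip length, though, elapsed time is exactly the quantity you need, however awkwardly the animal travels.

The gates are worth considering, since they assume a mouse that passes one and carries on to the next. An ataxic animal might freeze, fall or hesitate at the start. Freezing between the gates is already included in your times, a fall ends the useful footage early, and hesitation before the first gate uses no buffer. An early trigger from a nose poke starts the timer and camera together, so that delay is counted too. The gates only cover the central 70 cm, but even your slowest run would leave at least half the clip for the final approach to the goal box.

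The remaining question is whether the pilot represents the main study. Progressive disease or different training could lengthen runs, but you are matching age and protocol, and testing both sexes on all three beams, including the narrowest. A larger cohort may well contain a slower mouse than any of these 28. Still, you will have up to 252 runs, and a crossing would need to take at least twice as long as the slowest of them to be cut off. An occasional long freeze could do that, which is a loss you have already said you can accept.

On those results, I'd go ahead as planned and use one full-buffer clip length for both genotypes. I'm confident that the risk of more than occasional truncation is low, and nothing in that pilot outcome would suggest that the mutants need a longer recording.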